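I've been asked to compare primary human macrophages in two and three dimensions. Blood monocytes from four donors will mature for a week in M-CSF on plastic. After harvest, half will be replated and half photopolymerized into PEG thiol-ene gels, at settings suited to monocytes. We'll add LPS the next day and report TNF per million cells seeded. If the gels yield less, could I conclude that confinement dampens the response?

Only one arm passes through casting, and my grounds for calling that step gentle come from an earlier stage of the cell's life. What a precursor tolerates may injure the cell it becomes. If maturation makes these macrophages vulnerable to curing, I'd be dividing TNF by a number that includes dead cells. The gel value would come out low, and I'd credit confinement for it.

There is reason to wonder. THP-1 cells can fare badly when encapsulated as macrophages, yet do well when cast as monocytes and given 200 nM PMA for 72 hours in place. Radical sensitivity is the suspected explanation. Labs disagree about the effect, though, and it isn't established for primary cells.

So low TNF alone wouldn't support the claim. I'll first try both orders with one donor's cells, keeping M-CSF as the stimulus, and take live/dead confocal stacks on days 1, 3 and 7. I'll also express TNF per viable cell. If cells matured inside the gel survive better and their markers resemble those on plastic, I'll encapsulate first and differentiate second for all four donors.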